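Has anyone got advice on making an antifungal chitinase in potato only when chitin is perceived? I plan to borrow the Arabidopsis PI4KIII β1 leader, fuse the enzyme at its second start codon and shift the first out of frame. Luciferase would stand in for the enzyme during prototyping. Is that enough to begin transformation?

Shifting the frame is the standard move, but with this leader it leaves resting expression in agroinfiltrated Nicotiana benthamiana, and I would expect similar trouble in potato. Keep the entire leader, give the first start a strong Kozak context, and insert 15 spacer nucleotides plus your frameshifting base between the starts.

Compare that with frameshift-only, context-only and spacer-only versions, all identically frameshifted, in replicated potato dual-luciferase assays with and without chitin. A simpler version that stayed dark at rest and induced well would change my mind. Otherwise, transform with all three modifications.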